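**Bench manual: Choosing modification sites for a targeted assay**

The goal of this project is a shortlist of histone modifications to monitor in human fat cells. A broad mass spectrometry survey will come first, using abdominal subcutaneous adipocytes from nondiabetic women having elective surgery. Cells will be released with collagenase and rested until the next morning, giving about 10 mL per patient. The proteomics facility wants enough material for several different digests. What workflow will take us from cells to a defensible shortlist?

The number of digests you can afford is set when you break the cells. Break them directly in acid, which gives double to triple the protein obtained by first collecting nuclei through a sucrose/NP-40 cushion. The uneven yield of the nuclear route can leave a patient's sample too small to divide.

1. **Drain 9–10 mL of washed cells and add 0.33 M H₂SO₄.** Try one packed-cell volume initially. The acid dissolves histones and precipitates most nonbasic proteins.
2. **Homogenize at once with five Dounce strokes.** This brings the acid into contact with chromatin.
3. **Centrifuge for 10 minutes at 250 × g.** The released oil floats and can now be discarded.
4. **Mix the pellet and aqueous phase together in a fresh tube.** Both can contain histones. Turn slowly at 4°C for 2 hours to continue extraction.
5. **Centrifuge for 60 minutes at 100,000 × g and 4°C.** Save the supernatant, leaving insoluble material behind.
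6. **Concentrate with trichloroacetic acid at 25% final.** After a night on ice, repeat the ultracentrifugation and rinse the pellet four times in ice-cold acetone to remove acid. Expect around 100 µg of protein, about two-thirds histone by Coomassie, although shared bands can inflate that estimate.
7. **Confirm the acid volume during setup, since it began as a guess.** Blot matched cell equivalents of extract and whole cells. Virtually all H3 and at least about 70% of H2B should be recovered. All five families will be present, but probe H1, H2A and H4 too if your ranking relies on their full recovery.
8. **Digest and inspect peptide coverage.** H3 tail signals can be weak, so an unseen modification may still be present. If coverage is thin, chromatographic separation of the extract is the first thing to try.

Draw the shortlist from well-covered sites, and record uncovered sites as unassessed.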